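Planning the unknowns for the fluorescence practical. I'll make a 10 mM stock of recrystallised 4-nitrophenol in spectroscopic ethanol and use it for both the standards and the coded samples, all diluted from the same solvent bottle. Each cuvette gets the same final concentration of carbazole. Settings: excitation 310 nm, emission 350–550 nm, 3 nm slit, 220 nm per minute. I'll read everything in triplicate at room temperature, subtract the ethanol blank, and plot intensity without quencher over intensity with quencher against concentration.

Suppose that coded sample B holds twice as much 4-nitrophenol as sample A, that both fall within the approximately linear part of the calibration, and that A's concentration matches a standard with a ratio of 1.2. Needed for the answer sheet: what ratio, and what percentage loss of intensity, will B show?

On a linear Stern–Volmer plot, the ratio's excess over one is proportional to concentration. Sample A has an excess of 0.2, so doubling the concentration gives 0.4.

If the answer sheet proved wrong despite good blanks and triplicates, the likeliest hidden cause would be absorption by 4-nitrophenol, which is strong near 310 nm. It reduces the light reaching carbazole, and an ethanol blank cannot reveal this. This inner filter effect may account for much of the apparent quenching, but standards and unknowns experience it equally. Even if it caused the entire loss, doubling the concentration would give 1.2 squared, or 1.44, corresponding to a 31% loss. That matters for interpreting the slope as a molecular quenching constant, but barely changes the prediction. Differing ionisation of the nitrophenol between samples and standards is also unlikely, given their shared stock and solvent.

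Sample B should therefore show a ratio of about 1.4. It retains 1/1.4, or about 71%, of the unquenched intensity, so its loss is about 29%. Sample A loses about 17%, so doubling the concentration does not double the percentage loss.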